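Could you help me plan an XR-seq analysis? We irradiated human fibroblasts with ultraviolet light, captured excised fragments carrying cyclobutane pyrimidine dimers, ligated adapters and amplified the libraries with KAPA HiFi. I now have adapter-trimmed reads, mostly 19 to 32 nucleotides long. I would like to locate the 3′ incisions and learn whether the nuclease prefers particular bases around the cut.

Before treating read ends as cuts, look at what follows them in the genome. KAPA HiFi can amplify a fragment that never received its 3′ adapter if the primer anneals to insert bases matching the adapter's start. Trimming then removes those bases. The read aligns well but stops about three or more nucleotides too near the lesion, and the lost bases look like a downstream nuclease preference.

1. Align with mismatches allowed. Multiply each length's read count by its peak positional dipyrimidine frequency, and set boundaries where that score falls sharply, probably near 22 and 30 nucleotides. Truncated reads also occur within this range.
2. Retrieve the three reference bases beyond each 3′ end, respecting strand.
3. At each length, find the fraction matching your adapter's first three bases. Divide it by chance, the product of those bases' background frequencies. Enrichment that is strongest in short reads suggests mispriming, and it can exceed tenfold.
4. If you see this, discard matching reads at every length. This is the step that matters most. Do not extend them, since their true ends are unknown. Without enrichment, skip the filter.
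5. Inspect matches to just the first two adapter bases, but keep those reads, because removing them costs many genuine cuts for little gain.
6. Exclude three-base matches from your background sites too. The filter removes roughly 1–2% of real cuts, which would otherwise look like biological avoidance.
7. Select reads whose only mismatch is cytosine to thymine, which marks a deaminated dimer, and plot its position by read length. Most should lie 4–10 nucleotides from the 3′ end. Any excess at 1–3 in short reads should shrink after filtering.

Now count incisions and build your logo. Mispriming cannot be proved for an individual read, and some may escape the filter, so question any strong remaining motif, especially one resembling the adapter.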